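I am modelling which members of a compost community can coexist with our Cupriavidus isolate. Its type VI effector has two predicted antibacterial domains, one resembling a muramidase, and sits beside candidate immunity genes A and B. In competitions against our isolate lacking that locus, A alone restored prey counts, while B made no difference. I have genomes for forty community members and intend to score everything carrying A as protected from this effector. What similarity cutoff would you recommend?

Before choosing a cutoff, check that A suffices outside Cupriavidus. A producer can tolerate a working domain without immunity, so its neighbours might also need B. How often this happens is unknown.

Remove the attacker's antibacterial effectors to eliminate background killing, confirm that it still secretes, and restore this effector or each secreted single-domain version. Challenge a susceptible second species carrying empty vector, A, B or both. If B alone blocks the muramidase version, and surviving the full effector takes both genes, search for both and mark A-only genomes as potentially vulnerable.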